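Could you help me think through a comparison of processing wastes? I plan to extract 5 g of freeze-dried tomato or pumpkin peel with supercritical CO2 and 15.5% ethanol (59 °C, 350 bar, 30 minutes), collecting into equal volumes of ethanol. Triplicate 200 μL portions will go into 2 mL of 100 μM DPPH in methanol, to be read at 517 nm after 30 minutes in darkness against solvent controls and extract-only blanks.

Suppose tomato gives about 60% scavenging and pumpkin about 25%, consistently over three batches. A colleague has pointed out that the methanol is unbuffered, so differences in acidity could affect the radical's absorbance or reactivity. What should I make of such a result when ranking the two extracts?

I would rank the tomato extract above the pumpkin extract for DPPH scavenging under these conditions. A gap of 60% against 25%, repeated over three batches, is large, and the lack of buffer is unlikely to have reversed the order.

Your colleague's point has a chemical basis. Acidity changes how far phenols ionize in methanol, and therefore how quickly they reduce DPPH, while strong acid or base can affect the radical's colour directly. To account for your result, though, one extract would have to carry enough acid or base to more than double or halve the response relative to the other.

That is unlikely here. Ethanol-modified CO2 mainly extracts lipids, carotenoids, tocopherols and some phenolics, and recovers salts and very polar fruit acids poorly. Most of the CO2 escapes on depressurization, and any remainder is common to both samples. Each extract is then diluted elevenfold into the same methanol. Traces of weak acid would mainly slow the reaction, which matters less after 30 minutes than in an initial rate measurement. Also, tomato is the more acidic fruit, so any acid carried over would more likely narrow its lead than create it.

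The size of the difference is easy to put in chemical terms. Each tube starts with 200 nmol of DPPH, so tomato removes roughly 120 nmol and pumpkin roughly 50 nmol. Both readings are well clear of zero and of radical exhaustion, and your extract-only blanks correct for carotenoid absorbance at 517 nm.

Because you use the same dry mass and collection volume, the comparison reflects the activity recovered per gram of peel, which is the useful basis for comparing wastes. Report the mean and standard deviation across the three batches, and conclude that tomato peel yields the more strongly DPPH-scavenging extract with this process.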